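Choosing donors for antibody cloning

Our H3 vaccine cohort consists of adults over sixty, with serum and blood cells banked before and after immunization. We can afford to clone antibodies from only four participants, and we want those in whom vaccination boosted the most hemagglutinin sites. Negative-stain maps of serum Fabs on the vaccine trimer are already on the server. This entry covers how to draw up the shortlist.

1. Add H3 trimers from the donors' earlier decades before ranking anyone. Recalled Fabs may fall off the vaccine trimer yet stay on a strain resembling the one that primed them.
2. Map both bleeds on each trimer separately, because strains look alike and each needs its own baseline.
3. Rank donors by distinct sites that appeared or increased on any trimer, since the existing maps could exclude your broadest responders.
4. Check sites found only on older trimers by competition with paired sera, because evidence for this effect remains limited.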